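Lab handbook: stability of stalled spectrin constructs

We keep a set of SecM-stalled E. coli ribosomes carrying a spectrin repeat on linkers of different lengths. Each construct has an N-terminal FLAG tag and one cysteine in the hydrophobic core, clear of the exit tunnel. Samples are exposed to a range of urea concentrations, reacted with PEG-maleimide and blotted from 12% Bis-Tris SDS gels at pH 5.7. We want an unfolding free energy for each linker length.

The usual approach is to identify bands in the urea-free lane and copy those boxes straight across. This can lose signal, because peptidyl-tRNA may run faster after incubation at intermediate urea concentrations, even in SDS. The dip is easily mistaken for cleavage, release or unfolding. It is known from one protein system and its mechanism is unsettled, so map it for our constructs.

1. Run the urea series without PEG-maleimide. This locates unlabelled peptidyl-tRNA at every concentration.
2. After incubation, digest part of each sample with RNase A and run it alongside. A level row at the free-chain position shows that the shift depends on tRNA. If the row is uneven, investigate incomplete digestion, proteolysis or gel distortion.
3. For the measurement, equilibrate samples in urea for at least two hours at 10 °C. Label with 2 mM PEG-maleimide for ten minutes, then quench with excess DTT to stop further reaction.
4. Position boxes lane by lane, guided by step 1. The shift need not affect the result if the species remain resolved.
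5. Calculate f = labelled/(labelled + unlabelled) within the blot's linear range. Intensities report cysteine exposure, whereas the dip does not measure folding.
6. Keep only points below about 3 M urea unless you have verified ribosome integrity above that. Ribosomes dissociate, and a surviving peptidyl-tRNA band does not prove they are intact.
7. Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], where a is the folded baseline, b the amplitude and C the midpoint. The narrow range constrains the denaturant dependence m poorly, so fix it at the isolated domain's value, assuming it is unchanged on the ribosome. Report mC as the unfolding free energy.
8. Validate the assay by comparing labelling with circular dichroism for the isolated repeat. A complex with a very long linker should approach the same stability.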